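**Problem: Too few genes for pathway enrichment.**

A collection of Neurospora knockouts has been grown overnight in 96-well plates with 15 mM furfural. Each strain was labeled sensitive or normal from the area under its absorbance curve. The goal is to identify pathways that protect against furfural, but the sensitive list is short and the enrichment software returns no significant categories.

**Possible cause:** Some "normal" strains may be sensitive only on agar or at higher doses. Curve area also blends lag with growth.

**Remedy:** Rebuild the list before rerunning enrichment. Retest everything in liquid and on agar at 0, 30 and 60 mM, with wild type and three replicates. Record germination, delay and extension individually, following colonies for days. Express treated extension rate as a fraction of untreated, and compare that fraction with wild type's. Include strains consistently impaired on any measure. Only retesting will show how many, if any, were missed.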